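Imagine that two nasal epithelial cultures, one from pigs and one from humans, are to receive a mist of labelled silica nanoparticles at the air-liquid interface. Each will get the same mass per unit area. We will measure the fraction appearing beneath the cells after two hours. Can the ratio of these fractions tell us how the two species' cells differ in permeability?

Let a dose M per unit area land in surface liquid of depth h, while the mist adds depth a. Once mixed, its concentration is C = M/(h + a). Diffusion across the layer takes a time of order (h + a)²/D, where D is the particle's diffusion coefficient. Matching M therefore fixes neither concentration nor travel time.

For illustration, take depths of 70 and 7 µm, with a = 14 µm. The totals are 84 and 21 µm, so concentrations differ fourfold. This geometry is certain, but whether it noticeably delays silica here has to be found by experiment, since slow uptake also lowers early transport.

We therefore need h. Pipette volume V from about ten spare inserts per culture just before dosing. For area A, h in µm equals 10V/A, using µL and cm². Values below 10 µm are only ceilings.

If depths differ by Δh, add A × Δh/10 µL to some shallow cultures and compare two-hour transport with untreated ones. With equal depths or no response, examine cells, secretions and coatings. With a new lag, test whether equalizing depth closes the gap before interpreting the ratio.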